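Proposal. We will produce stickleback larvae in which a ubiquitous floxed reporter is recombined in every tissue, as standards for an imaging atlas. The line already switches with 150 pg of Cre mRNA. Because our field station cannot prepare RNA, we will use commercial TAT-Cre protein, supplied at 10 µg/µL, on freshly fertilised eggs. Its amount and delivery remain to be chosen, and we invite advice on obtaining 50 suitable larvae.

Review. Readers may ask whether the lox sites work, but the response to mRNA settles that.

My concern is that the only dose on hand belongs to a different kind of molecule. A transcript acts as a continuing source, whereas purified protein is a single deposit. Anyone who sizes the deposit by the mass of the source is liable to supply too little, and this is probably why mRNA-sized doses of TAT-Cre fail in zebrafish. If the authors default to 150 pg, I suspect they will get unconverted or patchy larvae and lose a breeding season.

The proposal should specify injection into the cell, since filling the chorion with this protein does not convert zebrafish, despite its penetrating tag. It should also centre the dose on what zebrafish require, about 1 ng. A tenfold dilution of the stock gives 1 µg/µL, suitable for a 1 nL injection. In that species, this makes some two thirds of carriers healthy and fully recombined, while 0.1 ng does nothing visible, 0.5 ng mostly gives mosaics, and 10 ng causes heavy losses.

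Stickleback may differ, so devote the first clutches to 0.5, 1, 2 and 5 ng with mock-injected controls. Choose the dose with the greatest fraction of healthy, completely switched carriers, divide 50 by that fraction, and inject that many carriers with a margin.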